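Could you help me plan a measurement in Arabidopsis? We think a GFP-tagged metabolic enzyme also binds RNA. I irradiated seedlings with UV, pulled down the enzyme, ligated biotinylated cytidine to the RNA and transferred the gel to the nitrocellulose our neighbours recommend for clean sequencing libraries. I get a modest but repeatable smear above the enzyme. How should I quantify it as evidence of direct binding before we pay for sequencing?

Your most useful next sample is an equal mass of unirradiated seedlings. Nitrocellulose can keep RNA that was never crosslinked, so a modest smear alone cannot establish direct contact. Your neighbours' membrane may carry little RNA itself yet hold plenty of yours.

1. Process irradiated and unirradiated material identically, and run them in adjacent lanes. Divide the pair between your membrane and another product.
2. Quantify the area you would excise, using the same unsaturated exposure and subtracting nearby background.
3. Divide irradiated by unirradiated signal. A ratio of ten means that roughly a tenth is independent of UV, which is fairly ordinary.
4. Follow up ratios under about five. If the unirradiated smear fades on the second product, suspect the membrane. If both lanes are weak, work on crosslinking and recovery.

That threshold is informal and may not carry over to plants, so rely on your own paired lanes.

Background need not spoil sequencing, provided you normalize to size-matched input. If it is substantial, check that enrichment agrees between membranes about as well as between replicates. Inspect the inputs for foreign sequences as a separate test.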